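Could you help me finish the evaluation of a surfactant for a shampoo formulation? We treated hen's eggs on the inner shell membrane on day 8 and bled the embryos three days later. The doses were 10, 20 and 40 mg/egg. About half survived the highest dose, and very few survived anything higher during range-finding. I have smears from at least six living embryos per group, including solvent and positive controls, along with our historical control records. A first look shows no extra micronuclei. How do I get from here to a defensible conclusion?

You can evaluate the experiment you already have. A flat result after day-8 treatment needs a day-9 retest when strong toxicity restricts the dose to less than 1 mg/egg, since death may then occur before micronuclei can be induced. Your limit is 40 mg/egg, far outside that range. Here is the plan.

1. Document the top dose. Viability must be at least 40%, which yours meets, and your range-finding shows why you could go no higher.

2. Complete the scoring. Code the slides and count micronucleated cells among 1,000 erythrocytes from each of six viable eggs in every group. A quick look can miss a modest rise.

3. Replace each egg's count x with √x + √(x+1), and only then calculate group means. Put the historical records on the same scale.

4. Establish that the run is valid. The solvent mean must be at or below its historical mean plus two standard deviations. The positive control must be at or above its historical mean minus two standard deviations. If either fails, repeat the run on the same schedule.

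5. Apply both tests for an effect. Flag any treated mean that exceeds the historical solvent mean plus four standard deviations. Also run a one-sided umbrella Williams test, flagging P < 0.05.

6. Examine anything flagged. Before calling it positive, confirm that the increase lies outside the historical range and either depends on dose or can be reproduced.

7. Address exposure. A compound causing neither toxicity nor micronuclei needs analytical confirmation that it reached the embryo. Your surfactant causes dose-limiting toxicity, so that extra work is unnecessary.

If the controls pass and nothing is flagged, report the surfactant as negative in this assay up to a viability-limited dose of 40 mg/egg. There is no reason to spend more eggs on a later application.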